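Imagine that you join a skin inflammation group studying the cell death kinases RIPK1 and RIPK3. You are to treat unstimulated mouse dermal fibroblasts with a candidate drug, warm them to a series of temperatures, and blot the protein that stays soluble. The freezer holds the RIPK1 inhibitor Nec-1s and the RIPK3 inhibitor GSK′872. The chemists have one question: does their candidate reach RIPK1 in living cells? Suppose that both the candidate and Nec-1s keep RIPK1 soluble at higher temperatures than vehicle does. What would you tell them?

You would tell them that this is good evidence that it does. Let us see why.

Heat unfolds proteins, and unfolded proteins aggregate and leave the soluble fraction. A bound drug often raises the temperature at which that happens. This is the basis of the cellular thermal shift assay.

Now, these very fibroblasts hold a trap. When they are unstimulated, 20 µM GSK′872 produces no detectable RIPK3 shift by western blot, even though it binds the purified kinase domain. Anyone who wants to claim that a drug spares RIPK3 therefore needs melting and activity measurements on purified protein.

But look at which protein the chemists asked about. It is RIPK1, and Nec-1s stabilizes RIPK1 in these cells. You have a control that responds, and no part of your answer rests on a motionless RIPK3 band. So you run the experiment in the normal way.

First, divide the cells among vehicle, Nec-1s and the candidate, in triplicate. Use each compound at 20 µM for one hour, and keep the solvent concentration equal throughout.

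Second, split each sample into equal aliquots and heat each for three minutes at one temperature, covering 44–52 °C.

Third, lyse the cells, spin down the aggregates, and load equal volumes of supernatant for a RIPK1 blot.

Fourth, quantify the bands, divide each by the lowest-temperature band of its own series, and plot that fraction against temperature.

Finally, compare the curves. Vehicle shows you where RIPK1 ordinarily melts, and Nec-1s shows you what stabilization looks like in your hands. A candidate that binds and stabilizes the protein moves the curve to the right as well.

In our imagined case, both compounds move it to the right. Write to the chemists that their candidate engages RIPK1 in intact fibroblasts at 20 µM.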